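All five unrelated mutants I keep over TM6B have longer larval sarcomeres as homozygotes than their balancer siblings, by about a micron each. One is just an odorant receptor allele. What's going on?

The balancer siblings are almost certainly the odd ones out. TM6B usually carries Tubby, which makes larvae short and squat and can itself shorten their sarcomeres. That would explain the same shift in five unrelated mutants.

The effect may not hold in every background. To check, cross one stock to wild type, and cross its Tubby offspring to wild type again. Compare the resulting TM6B/+ and +/+ siblings, neither of which carries your mutation. If the micron gap persists, the balancer is responsible.

Then compare your homozygotes with balancer-free controls of matched background, using the same stage, muscle and pinning. Sarcomeres can lengthen with body size even among third instars, so plot their length against fibre length and compare where the groups overlap. For future sorting, a fluorescent balancer without Tubby is handy, but I still wouldn't use its carriers as controls.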